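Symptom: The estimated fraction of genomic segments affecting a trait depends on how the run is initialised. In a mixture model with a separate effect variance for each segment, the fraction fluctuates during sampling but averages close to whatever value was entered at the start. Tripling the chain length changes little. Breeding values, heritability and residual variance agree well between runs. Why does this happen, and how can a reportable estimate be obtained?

The fraction is most likely only weakly identified. When each segment has its own variance, an included segment with a tiny variance looks just like an excluded one. Many small effects and fewer larger ones then fit equally well, so the sampler moves very slowly between them. Breeding values and heritability agree because they depend on the summed effects.

Your starting value may also be setting the prior. Some programs use it as the prior mean or derive the effect variance scale from it, in which case each run fits a different model and longer chains cannot reconcile them.

I would proceed in this order.

1. Compare the hyperparameters in the logs, then hold them fixed and start chains at 0.01, 0.1 and 0.5. If the chains now agree, the changing prior was responsible. If they stay apart, mixing is poor, and pooling them will not give a valid estimate.

2. Refit with one effect variance shared by all included segments, as in BayesCπ, so that segments cannot individually shrink out of the model. Estimate that variance and give the fraction a Beta(1,1) prior. If markers vastly outnumber records, first thin to about 50,000 evenly spaced markers, keeping the same segments. Otherwise the fraction can climb towards one, probably because dense segments fit noise. BayesR is the better alternative when a few large loci sit on a polygenic background, although its smallest class can also blur with zero.

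3. Run four dispersed chains, initially for 100,000 iterations with 20,000 discarded. Look for R-hat below 1.01 and an effective sample size above 400 for the fraction itself. Distrust a value near one even if the chains agree.

4. Repeat with another prior, such as Beta(1,9), and check that you can recover known fractions from phenotypes simulated on your own genotypes. Recovery is uncertain with rare variants or major genes, and small datasets may need further thinning.

If those checks pass, report the posterior median and 95% credible interval, stating the model, prior, marker density and segment size. If you thinned, fix the fraction at that estimate when fitting all markers. Linkage means this is not a count of causal loci. If the checks fail, report heritability and breeding values, show the sensitivity analysis, and say that these data do not determine the fraction.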